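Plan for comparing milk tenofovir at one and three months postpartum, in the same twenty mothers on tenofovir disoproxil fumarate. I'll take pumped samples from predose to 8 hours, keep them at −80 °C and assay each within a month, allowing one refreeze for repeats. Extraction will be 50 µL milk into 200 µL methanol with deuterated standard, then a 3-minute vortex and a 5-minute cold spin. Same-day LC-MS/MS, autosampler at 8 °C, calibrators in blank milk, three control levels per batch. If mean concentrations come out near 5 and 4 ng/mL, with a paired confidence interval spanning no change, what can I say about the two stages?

The analyte in milk is tenofovir itself. The disoproxil prodrug has labile esters, but these are cleaved during absorption, well before the drug reaches the breast. What remains is a phosphonate with a robust carbon–phosphorus bond, which milk esterases and phosphatases do not readily attack.

Could handling losses still lower the readings or hide a difference between stages? That would require appreciable breakdown during a month at −80 °C, one extra thaw, or a few hours on the bench or in cold methanolic extract. None is a demanding condition for tenofovir. The deuterated standard also tracks any loss after its addition, and both visits have the same storage limit and processing, so the three-month samples and the one-month samples are similarly aged at assay. Degradation is not a credible explanation for the result, and the handling plan can stand.

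I can report that milk tenofovir was low at both stages, averaging about 5 ng/mL at one month and 4 ng/mL at three months over the 8-hour sampling window, with no statistically clear change within mothers. The estimated difference is a fall of about 1 ng/mL, or 20%, and I will give it with its paired confidence interval. That interval shows how large a rise or fall remains compatible with these twenty mothers, so the wording should be "no difference detected", without claiming that the stages are equivalent.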